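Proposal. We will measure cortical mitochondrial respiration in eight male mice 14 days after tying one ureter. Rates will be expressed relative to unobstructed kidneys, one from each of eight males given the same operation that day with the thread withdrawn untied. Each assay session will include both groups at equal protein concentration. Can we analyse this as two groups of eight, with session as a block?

Review. Whenever results are relative, I ask whether the divisor behaves as assumed, because otherwise the correction can swallow the effect. Protein interaction screens, for example, can bury true partners by dividing by an expression term that outgrows the actual background. Your phrase "unobstructed kidneys" raised that question, since the open kidney of a ligated mouse can itself have impaired mitochondria by day 14, concealing much of the injury.

For that to happen, the reference must come from an animal with an obstruction. Yours come from mice whose ureters are never tied, which makes them time-matched shams. Go ahead with eight per group and session as a block. Average technical repeats within each mouse, and report the group difference and its confidence interval as the effect of obstruction.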